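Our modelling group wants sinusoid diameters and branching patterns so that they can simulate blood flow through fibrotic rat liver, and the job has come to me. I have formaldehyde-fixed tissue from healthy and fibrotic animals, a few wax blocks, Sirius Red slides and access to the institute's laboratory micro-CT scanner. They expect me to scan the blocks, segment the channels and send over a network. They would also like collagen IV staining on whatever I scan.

The simulation depends on my seeing the channels. With weak contrast against wax, segmentation could lose real connections and invent others.

I will start with an unstained paraffin pilot, using a narrow core, a scan of many hours, drift correction and phase retrieval. That can reach cellular detail, but success varies between labs and liver is awkward, so I will compare it with stained sections of the same core. If I can follow sinusoids through the slices, I stay with wax.

Otherwise I will freeze-dry, since air roughly triples the density step at protein boundaries. I will skip eosin, which is unnecessary here and can limit later analyses. After settling acid concentration, timings and scan settings on spares, and confirming that our dryer tolerates ethanol, I will work in this order.

1. I acidify the fixed pieces with acetic acid.
2. I wash in phosphate-buffered saline, then ultrapure water to remove salts.
3. I dehydrate in ethanol, snap-freeze and lyophilise to constant mass.
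4. I mount each rigidly in a dry, closed, thin-walled holder, keeping glue and wax out of its pores.
5. I scan dry, with several voxels across a sinusoid. Voxel size is effective detector pixel size × R1/(R1 + R2), with R1 measured from source to sample and R2 from sample to detector.
6. I rehydrate, embed in paraffin, section and stain, then align slides by their vessels, allowing for deformation.

The modellers must hear about shrinkage. Architecture largely survives, but pieces may retain only two-thirds of their length, or about 30% of their volume, and flow resistance is very sensitive to diameter. I will measure pieces before and after drying and look for cracks or ice damage that could mimic channels. Evidence for this preparation is thin, so I will check diameters and collagen IV against conventionally processed adjacent tissue, and label absolute dimensions as unvalidated.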